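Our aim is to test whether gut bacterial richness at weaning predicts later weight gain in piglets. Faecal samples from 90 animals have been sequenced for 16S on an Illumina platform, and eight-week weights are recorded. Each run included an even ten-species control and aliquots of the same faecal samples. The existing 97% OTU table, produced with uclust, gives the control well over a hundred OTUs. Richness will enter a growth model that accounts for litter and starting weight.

The predictor will be finalised before weights are unmasked. False OTUs inflate it, while harsh filtering reduces it to a count of common organisms. Forcing the control down to ten OTUs is therefore ruled out. A cutoff derived that way may improve agreement between runs yet remove around half of faecal richness. How much of that loss is real remains uncertain.

First, we will exclude non-16S reads before clustering, then remove OTUs with fewer than three reads or less than 0.005% of the study total.

Second, we will examine retention in piglets, controls and repeated aliquots at 0.001%, 0.0025%, 0.005% and 0.01%. We will relax the default if it deletes credible OTUs abundant in a few animals.

Third, and most importantly, a control that remains several times too rich will prompt diagnosis and reprocessing. We will verify its members, identify mosaic sequences and contaminating pig sequences, and replace uclust with UPARSE or mothur, which usually produce far fewer spurious OTUs.

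The model will use rarefied richness as a relative measure, and we will report its coefficient at every cutoff.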